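# Comparing hospital mortality when early deaths are missing

Inpatient data that omit emergency department (ED) deaths before admission, as U.S. data do, understate mortality from acute myocardial infarction (AMI). Comparing all inpatient cases therefore penalizes a country that counts those deaths, such as Germany, even with identical case definitions. Expect about one in eight U.S. hospital AMI deaths to be missing.

Billing rules are a likely reason, although admission workflow could also explain it. The corrections apply either way.

## Procedure

1. Calculate the usual rate, D/N, where N counts inpatient cases and D their same-hospital deaths within 30 days.
2. If you have ED data, calculate (D + E)/(N + E) wherever inpatient data omit early deaths. E counts ED deaths without admission that have AMI as the first-listed diagnosis. This keeps early deaths in the measure but may overcorrect, since some could be out-of-hospital arrests that the other country would not count as AMI.
3. With inpatient data only, calculate (D − D0)/(N − N0) in both countries. N0 counts stays with identical admission and discharge dates, and D0 their deaths. This discards over a quarter of AMI deaths where recording is complete, understates absolute mortality, retains overnight stays under 24 hours, and could hide real differences in early care.
4. Keep other rules constant. A workable recipe is to standardize by sex and 5-year age group, retain transferred inpatients, and leave out ED patients transferred onward or released alive.
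5. Report the usual and corrected mortality ratios together.

Both corrections lower the German-to-U.S. mortality ratio similarly, including in ST-elevation infarction. Most of the overall gap remains, but it does not establish a difference in care quality: U.S. stays are much shorter, and severity may differ.

## Other countries and conditions

Omitting deaths before admission lowers any dataset's measured mortality. Beyond AMI in Germany and the U.S., neither the size of this bias nor agreement between the corrections should be assumed. Both may depend on admission practices and how quickly the condition kills.

By default, ask where each source records deaths before admission, add missing deaths where possible, and report same-day exclusion as a sensitivity analysis. If your conclusion hangs on it, compare the shares of deaths occurring on the arrival date and count unadmitted deaths in a sample of ED records.

Counting all inpatients is right when systems capture early deaths alike, when patients are admitted by definition, as for bypass surgery, or when linked records already cover every arrival. If almost no deaths are missing, keep the usual measure, including same-day stays. Otherwise, correct it before ranking the systems.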